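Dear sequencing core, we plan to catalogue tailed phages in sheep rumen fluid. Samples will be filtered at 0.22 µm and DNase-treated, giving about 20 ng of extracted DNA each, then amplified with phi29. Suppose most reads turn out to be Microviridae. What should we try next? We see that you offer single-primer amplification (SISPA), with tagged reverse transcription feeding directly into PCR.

Bacterial DNA is most people's first concern, but your filtration and DNase should remove most of it.

Our question is whether the fallback escapes the first method's limitation. When two techniques have the same blind spot, the second merely makes the first more convincing. Blotting and sequencing can both pass an engineered mouse carrying an unwanted normal gene copy, because neither distinguishes it from the copy on the untouched chromosome.

Your overlooked material would be double-stranded phage DNA. Phi29 favours small single-stranded circles, and reverse transcription may also pass over closed duplexes. You could pay twice and wrongly decide that tailed phages are scarce.

With enriched stool, this SISPA workflow can deliver as much Microviridae as phi29, even lacking a second-strand step. Laboratories' results vary, and rumen fluid may behave differently, so test two extracts with known single- and double-stranded spike-ins before ordering a batch. For your catalogue, we would first try a standard low-input, double-stranded library without preamplification. It underrepresents single-stranded genomes, so it cannot measure their share, but it should leave more reads for tailed phages. Please reserve half of each extract for it.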